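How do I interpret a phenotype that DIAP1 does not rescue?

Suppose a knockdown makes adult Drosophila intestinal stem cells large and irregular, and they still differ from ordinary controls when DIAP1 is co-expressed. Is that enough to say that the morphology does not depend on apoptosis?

No. DIAP1 itself produces larger stem cells, and outline convolution rises with size whether DIAP1 is present or not. The enlargement is established for one line and driver, so test yours by expressing it without the knockdown, in parallel with age-matched driver-only flies.

Your combined genotype must outgrow that DIAP1-only group to support persistent enlargement. Merely matching it settles nothing, because DIAP1 could have substituted its own effect. For irregularity, comparing like-sized cells is workable, provided you also compare all cells. Get the DIAP1-only measurements before making the claim.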